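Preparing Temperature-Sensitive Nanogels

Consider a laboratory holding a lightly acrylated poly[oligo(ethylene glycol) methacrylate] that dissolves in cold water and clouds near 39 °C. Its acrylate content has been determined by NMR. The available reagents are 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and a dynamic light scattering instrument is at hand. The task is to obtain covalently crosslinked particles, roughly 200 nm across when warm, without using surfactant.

A hasty report would count small particles in a heated aqueous mixture as nanogels, although they may be mere aggregates that redissolve when cooled. Effective crosslinking is better sought by precipitating polymer, dithiol and catalyst together from tetrahydrofuran (THF), which is thought to trap the reagents beside the acrylates.

1. Calculate moles of dithiol as 0.5 × polymer mass in grams × moles of acrylate per gram.
2. Prepare the polymer at 0.5 mg/mL in THF. Introduce the dithiol as a 1 mg/mL THF solution, followed by catalytic triethylamine.
3. Without delay, add this dropwise to three volumes of rapidly stirred deionized water at 70 °C. Use a vented vessel in a fume hood, because THF boils at 66 °C.
4. Maintain that temperature for two hours.
5. Measure diameter and scattering intensity hot, cold and reheated.

True nanogels expand and contract reversibly, whereas aggregates lose nearly all their scattering below the cloud point. These amounts derive from a single copolymer, so optimize the dithiol and catalyst for survival on cooling.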